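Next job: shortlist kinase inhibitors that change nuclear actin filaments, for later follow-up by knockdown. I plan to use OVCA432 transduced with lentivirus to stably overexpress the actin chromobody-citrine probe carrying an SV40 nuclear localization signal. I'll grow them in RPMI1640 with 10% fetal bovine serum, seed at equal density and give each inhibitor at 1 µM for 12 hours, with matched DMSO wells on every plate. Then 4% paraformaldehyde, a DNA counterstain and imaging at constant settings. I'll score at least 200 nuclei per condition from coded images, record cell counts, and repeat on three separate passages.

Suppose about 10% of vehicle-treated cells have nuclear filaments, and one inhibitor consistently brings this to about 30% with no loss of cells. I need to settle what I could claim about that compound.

Let's start with what we are comparing. Both sets of wells contain the same reporter line and the same DMSO, and the compound takes us from about 20 to about 60 positive nuclei per 200. With stable cell counts, selective loss of negative cells cannot explain that, since we would have to lose about two thirds of the population.

Could an overexpressed nuclear actin probe alter gene expression enough to make these cells unrepresentative? Nuclear actin does influence transcription, and the probe may also stabilise filaments, so our 10% baseline need not match parental OVCA432. But that background is shared by treated and vehicle wells and cannot by itself create the difference. To spoil the shortlist, it would have to create a drug response that parental cells lack altogether. That is possible, but nothing here points to it, and it is a question for follow-up.

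We should also ask whether the compound merely raises the amount of nuclear probe, making filaments easier to see or to form. Tripling the positive fraction would probably need a substantial shift in a stably expressed protein within 12 hours, which is not our likeliest explanation. Our constant imaging settings let us check cheaply, by comparing nuclear citrine intensity and scoring cells of similar brightness.

So we can claim that this compound, at 1 µM for 12 hours, reproducibly raises the proportion of OVCA432 reporter cells with detectable nuclear actin filaments about threefold, without cell loss. It belongs on the shortlist. We have not yet shown that its nominal kinase is responsible, since inhibitors often hit several kinases at this dose, or whether it acts directly or through something like replication stress. The planned knockdown will test the target, and phalloidin staining of parental cells can test whether the effect extends beyond the reporter.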